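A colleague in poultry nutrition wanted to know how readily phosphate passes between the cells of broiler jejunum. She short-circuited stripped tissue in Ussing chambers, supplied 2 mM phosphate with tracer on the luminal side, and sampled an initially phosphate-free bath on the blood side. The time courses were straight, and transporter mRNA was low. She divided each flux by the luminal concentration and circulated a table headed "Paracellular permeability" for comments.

Measure flux from the blood side to the lumen before keeping that heading. Mount neighboring pieces from each new bird, short-circuit both, and give them opposite gradients, with 2 mM phosphate and tracer in the donor and no phosphate in the receiver. Diffusion should give equal fluxes under these conditions.

The present table cannot distinguish the routes. Low mRNA does not show that carrier flux is small compared with diffusion, and saturation merely stops that flux from rising further. Short-circuiting removes the transepithelial voltage while sodium-coupled uptake continues, and a steadily working carrier also gives a straight time course.

Calculate the ratio of absorptive to reverse flux with a confidence interval across birds. If it exceeds one, the original calculation is inflated by about that factor. Report reverse flux divided by concentration as the passive estimate, noting that secretion or edge damage can raise it, and report the difference as active transport. The active share in broilers cannot be borrowed from the limited mouse evidence. If no more tissue is available, retitle the table "Apparent total permeability."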